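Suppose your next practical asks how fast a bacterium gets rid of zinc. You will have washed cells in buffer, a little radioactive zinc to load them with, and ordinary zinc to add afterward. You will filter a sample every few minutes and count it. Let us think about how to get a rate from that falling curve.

Such curves arise as label leaves cells that are simultaneously being dosed with unlabeled metal. A bigger dose can slow the fall. For zinc-replete, plasmid-free *Cupriavidus metallidurans* in buffer, initial net efflux runs roughly 40% slower with 1 mM zinc than with 0.1 mM, so use 0.1 mM there. Elsewhere the effect needs checking. Split one labeled batch between your normal chase and a tenth of it, still greatly exceeding the tracer. If the stronger consistently leaves a larger fraction of label, try the weaker first. Always quote a net rate with its dose.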